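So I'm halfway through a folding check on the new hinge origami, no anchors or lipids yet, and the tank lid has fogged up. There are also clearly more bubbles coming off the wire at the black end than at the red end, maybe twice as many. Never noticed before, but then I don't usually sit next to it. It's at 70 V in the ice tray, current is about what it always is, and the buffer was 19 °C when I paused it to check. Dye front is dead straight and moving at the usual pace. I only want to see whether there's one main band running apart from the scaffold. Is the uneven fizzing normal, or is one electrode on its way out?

That's normal, and both electrodes are fine. Electrolysis of water makes two molecules of hydrogen at the black cathode for every molecule of oxygen at the red anode, so twice the fizzing is just what you'd expect. The fog is water condensing on the lid, and 19 °C is comfortably cool for origami. Your usual current and straight dye front also say the run is healthy.

Carry on at 70 V for your normal time, topping up the ice if it melts. When you image it, look for one sharp main band at a different position from the scaffold, with the excess staples running well ahead.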